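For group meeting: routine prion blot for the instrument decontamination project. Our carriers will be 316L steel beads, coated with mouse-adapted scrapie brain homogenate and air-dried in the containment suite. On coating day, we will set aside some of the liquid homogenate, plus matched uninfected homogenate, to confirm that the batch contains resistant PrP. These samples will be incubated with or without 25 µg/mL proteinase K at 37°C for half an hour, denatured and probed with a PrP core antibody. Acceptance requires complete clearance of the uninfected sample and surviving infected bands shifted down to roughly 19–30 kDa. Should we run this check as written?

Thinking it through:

What is this blot meant to establish? It only has to show that the coating batch contains protease resistant PrP. I'll follow that claim from the tube to the bands.

Could the steel interfere? Dried prion material binds tightly to steel and can be hard to recover. But these samples are liquid aliquots that never touch the beads. Drying and elution play no part in this result.

Could the digestion be too weak? The conditions are within the usual range, though their effect depends on protein concentration and detergent. Would I notice a failure? Yes. Normal PrP would survive in the matched uninfected sample, and the run would fail your criterion. The required size shift gives separate evidence that the enzyme worked in the infected tube.

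Could it be too strong? Some prion strains are unusually sensitive to protease. Common mouse adapted scrapie strains readily withstand this treatment, so I think that risk is small. It would also cause a visible failure rather than a false pass.

Will the antibody see what remains? Proteinase K removes the amino terminal region and leaves the core, where your antibody binds. The three glycoforms should run at roughly 19 to 30 kDa. Could an empty uninfected lane just mean poor detection? Its undigested partner checks that. Could proteinase K itself, near 29 kDa, mimic a band? It would appear in the digested uninfected lane too, and it would not give three glycoforms.

Does the check claim too much? It would if you took it as a measure of infectivity or of loading on the beads. You are only confirming the starting material.

Each plausible failure I can find is either excluded by the design or exposed by a lane you already have. I am confident the check suits its purpose. Yes, run it as written.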